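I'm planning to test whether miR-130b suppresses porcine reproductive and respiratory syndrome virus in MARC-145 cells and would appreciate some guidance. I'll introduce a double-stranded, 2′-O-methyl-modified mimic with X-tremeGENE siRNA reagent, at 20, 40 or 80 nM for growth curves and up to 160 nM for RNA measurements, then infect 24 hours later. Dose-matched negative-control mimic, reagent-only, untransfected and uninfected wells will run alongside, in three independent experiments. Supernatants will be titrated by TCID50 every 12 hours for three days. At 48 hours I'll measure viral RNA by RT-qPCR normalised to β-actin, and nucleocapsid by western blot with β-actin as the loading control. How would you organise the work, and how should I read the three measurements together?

My first question is whether transfection could make the cells poor hosts, particularly at 160 nM. The dose-matched control mimic carries the same RNA and lipid burden, and the reagent-only and untransfected wells would expose that damage. To mislead me, toxicity would have to be specific to miR-130b and substantial, since losing a fifth of the cells cannot by itself explain a tenfold titre drop. That seems unlikely with intact monolayers, and I can check viability in uninfected, transfected wells.

I also wonder about β-actin at 48 hours, because viral damage can reduce it. Modest cell loss is handled by normalisation, so I would just choose an inoculum that leaves the monolayer mostly intact and inspect the raw actin signals.

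I would go ahead, seeding parallel plates for titres, RNA and protein from one suspension per experiment. I would transfect, infect 24 hours later at one low multiplicity, perhaps 0.01–0.1, wash and take a baseline sample. Supernatants would be collected every 12 hours with equal volume replacement, frozen once and titrated together.

I would compare each dose with its matched control mimic, treating TCID50 as the main result and aligning all three measurements at 48 hours over 20–80 nM. Dose-dependent falls in all three, with healthy cells, would show suppression, although the fold changes needn't match and would not prove direct binding to viral RNA. Lower titres alone would suggest impaired assembly, release or infectivity, while lower protein with unchanged RNA would suggest reduced translation. Curves converging late could simply mean that the controls have run out of cells.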